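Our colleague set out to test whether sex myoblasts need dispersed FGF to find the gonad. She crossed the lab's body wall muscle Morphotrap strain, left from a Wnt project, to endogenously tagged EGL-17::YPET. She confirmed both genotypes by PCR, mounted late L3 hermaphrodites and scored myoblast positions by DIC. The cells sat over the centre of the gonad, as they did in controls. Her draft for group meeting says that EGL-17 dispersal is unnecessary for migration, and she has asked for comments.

The scoring is reasonable, but the conclusion requires evidence that ligand was intercepted, and genotyping cannot supply it. Although this trap works for Wnt and recognises YPET, it captures no visible EGL-17::YPET. The reason is unknown. Normal positions are therefore expected whether or not dispersal matters. She should image her muscles for YPET and repeat the experiment with the receptor as the sink.

1. Build Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH. EGL-17 needs the 5A isoform, whereas 5B mediates LET-756 signalling.
2. Insert a single copy at a safe harbour using Cas9 and a self-excising cassette. Cross it to the tagged ligand strain, adding Phlh-8>2x mTurquoise2::PH to outline the myoblasts.
3. Establish capture by spinning disk before interpreting any positions. Remove gut autofluorescence by subtracting a channel excited at 445 nm and collected near 642 nm. Ligand should appear on muscles near the source only when the sink is present. This is established for mNeonGreen-tagged ligand and should hold for YPET, but she needs to see it herself.
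4. Inspect the muscles, since an intact receptor could signal or bind other ligands, although this construct is not known to cause abnormalities.
5. Score both myoblasts once migration should be over, staging by the gonad or vulva. Normal cells centre over the uterine cells and P6.p. About half should be misplaced, usually too far posteriorly and occasionally dorsally or ventrally.
6. Quantify ligand within myoblast outlines in z-projections, ideally with a photon-counting camera. Use only correctly positioned cells in both genotypes, because distance confounds uptake. Compare matched stages with a Mann–Whitney test, expecting reductions at the one-cell and eight-cell stages.

She should not read the cells that arrive as independent of dispersal, because depletion is partial and little ligand can suffice. Tethering EGL-17 to the membrane gives fully penetrant defects if she is willing to edit the locus. Any claim about adult muscle patterning needs a separate assessment.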